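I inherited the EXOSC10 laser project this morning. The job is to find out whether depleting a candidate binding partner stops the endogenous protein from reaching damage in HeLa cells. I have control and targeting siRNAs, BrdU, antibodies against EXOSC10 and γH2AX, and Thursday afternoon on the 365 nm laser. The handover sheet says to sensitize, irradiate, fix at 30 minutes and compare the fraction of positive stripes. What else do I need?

EXOSC10 is so concentrated in nucleoli that its stripes are easy to miss. If my controls look blank, I cannot detect a loss. I will therefore give both siRNA groups 40 nM actinomycin D for one hour before irradiation, staggering the dishes, to inhibit RNA polymerase I and free the protein. I must resist using much more, since blocking polymerase II would itself impair recruitment. The gain has not been quantified, so I will irradiate an untreated dish too. Unirradiated cells will tell me whether release is equivalent and whether the drug raises γH2AX.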